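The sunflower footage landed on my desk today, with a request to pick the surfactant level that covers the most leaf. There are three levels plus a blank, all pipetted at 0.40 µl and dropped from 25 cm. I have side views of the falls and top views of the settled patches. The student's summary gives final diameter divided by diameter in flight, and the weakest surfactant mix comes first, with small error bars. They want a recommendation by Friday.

Before signing off, I need to know whether that ratio changed because of its top or its bottom. Stronger surfactant mixes can leave a pipette with bubbles inside, looking bigger while carrying no more liquid. One-quarter air takes about 9% off the score for an identical patch, and small error bars would never reveal it.

Volume and height already match, so I can answer the question directly. I'll trace the area A in the top views, all at the same elapsed time, rank on that, and note what each increase in surfactant buys. For a unitless figure I'll use √(4A/π)/Dₗ, taking Dₗ from the volume: (6V/π)^(1/3) = 0.914 mm.

I'll also search the falls for bubbles and compare each imaged diameter D₀ with Dₗ. Anything oversized beyond the blank's scatter gets an air estimate, 1 − (Dₗ/D₀)³. If those look clear inside, I'll weigh a batch. Finally, I'll rerank without the bubbly droplets, which can burst into wider films. The bubble explanation rests on little evidence, so the weakest mix may still win, but it has to win on area.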